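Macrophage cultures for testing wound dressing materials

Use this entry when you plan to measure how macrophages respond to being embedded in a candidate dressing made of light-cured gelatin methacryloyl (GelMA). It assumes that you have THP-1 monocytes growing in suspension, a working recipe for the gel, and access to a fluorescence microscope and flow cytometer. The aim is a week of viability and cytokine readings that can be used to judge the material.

Each reading reflects both the material and the way the cells were put into it. In a soft, degradable PEG-norbornene gel, THP-1 macrophages prepared on plastic can survive poorly, although monocytes differentiated inside it do well. The cause is unsettled and results vary by lab. Treat this as a risk in GelMA, since simply embedding ready-made macrophages might lead you to reject a usable dressing.

1. Differentiate one flask with 200 nM PMA for 72 hours, and keep another as monocytes. Harvest both and measure viability, so that existing damage is not blamed on the gel.
2. Replate some harvested macrophages. They show whether the cells survive without encapsulation.
3. Cast about three gels per staining day from each population at 5 million cells/mL. Use the same recipe and cure to keep the comparison fair, and make extra monocyte gels for controls and markers.
4. Give each monocyte gel 500 µL of RPMI culture medium with 200 nM PMA for 72 hours, leaving the controls untreated. Macrophages made this way are never detached or exposed to the cure as macrophages. Wash twice before stimulation to reduce PMA carryover.
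5. Run live/dead stains on days 1 and 3 to catch early losses, and on day 7 to cover the full assay.
6. Release cells from four gels with 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, checking that your GelMA dissolves. Collect at 150 × g for 5 minutes. Measure CD11b and CD68 by flow cytometry against untreated and flask-differentiated cells, because survival alone does not show differentiation.
7. If replated macrophages die, revise the harvest or PMA treatment, since they never met the gel. If neither order gives live cultures, troubleshoot the formulation and cure.

Keep differentiating on plastic if those macrophages survive and function well in the dressing. If only the cells differentiated in place do well, adopt that order.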